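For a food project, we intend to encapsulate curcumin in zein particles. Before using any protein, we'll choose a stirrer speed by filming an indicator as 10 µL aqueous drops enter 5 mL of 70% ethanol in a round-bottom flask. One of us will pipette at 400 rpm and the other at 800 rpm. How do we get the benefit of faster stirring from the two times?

Each time, t(N, h), depends on speed N and the drop's fall h. If you pipette from heights a and b, then

t(400, a)/t(800, b) = [t(400, a)/t(800, a)] × [t(800, a)/t(800, b)].

The first factor, from stirring, is about three to five. The second, from height, is about five to eight when a = 0 and b = 3.5 cm, although that gain vanishes at 200 rpm. Setting a = b isolates stirring.

So clamp the pipette, time four drops from each of those heights at both speeds, and divide mean times only at equal height.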